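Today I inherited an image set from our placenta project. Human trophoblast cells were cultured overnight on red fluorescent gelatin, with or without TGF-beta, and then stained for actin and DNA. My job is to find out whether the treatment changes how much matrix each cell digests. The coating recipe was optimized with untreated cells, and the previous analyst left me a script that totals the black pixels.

I should separate any torn gelatin from digested gelatin before running that script. TGF-beta can increase contractility, so treated cells might peel back a coating that held during optimization, mimicking extra digestion. Using coded raw images from both groups, I will outline sharp gaps beside bright wrinkles and record their area separately. Gaps and wrinkles stay out of the background estimate and mask. Then I will use one threshold and divide by nuclei in the scorable regions. Since these cues are unvalidated, I will check whether questionable gaps still form with GM6001.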